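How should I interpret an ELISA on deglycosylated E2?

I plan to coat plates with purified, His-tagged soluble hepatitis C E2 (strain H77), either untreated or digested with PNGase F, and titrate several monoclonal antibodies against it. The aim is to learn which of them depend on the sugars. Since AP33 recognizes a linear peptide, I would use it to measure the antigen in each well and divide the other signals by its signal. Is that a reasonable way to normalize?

Best answer: You could end up reporting that digested E2 coats badly, or that your other antibodies bind it better, when only your denominator has changed.

AP33 requires no sugar for binding, yet on reducing Western blots it misses soluble H77 E2 treated with PNGase F. It detects untreated and EndoH-treated E2, and the PNGase F product still stains with Coomassie. One possible reason is that the enzyme turns Asn-417, beside the antibody's contact residues, into aspartate, although poor transfer could also be responsible. Whether an ELISA suffers the same loss is unsettled, so start with these checks.

1. Prepare untreated, mock-digested and digested E2 from one stock. The mock gets the same buffer and incubation without enzyme.
2. Run equal amounts on a reducing gel and stain with Coomassie. Look for a shift from about 65 to 35 kDa. Give the enzyme its own lane, because it also runs near 35 kDa.
3. Transfer two sets of the three samples from an unstained gel. Probe one with AP33 and one with anti-His. Expect the fully digested lane to be empty with AP33. If anti-His finds the band, the protein reached the membrane and AP33 failed to recognize it.
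4. Coat duplicate sets of wells with the three samples, and titrate AP33 on one set and anti-His on the other. This tests the plate format directly.
5. Compare digested with mock wells for each probe. A drop with AP33 alone points to lost recognition. If both drop, look into coating and recovery before interpreting any binding curves.

Digestion alters the peptide as well as removing sugars, so reduced binding by one of your test antibodies would not by itself prove that it needs a glycan. Try anti-His first as your normalizer, and give AP33 that job only if it tracks the tag in the digested wells.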